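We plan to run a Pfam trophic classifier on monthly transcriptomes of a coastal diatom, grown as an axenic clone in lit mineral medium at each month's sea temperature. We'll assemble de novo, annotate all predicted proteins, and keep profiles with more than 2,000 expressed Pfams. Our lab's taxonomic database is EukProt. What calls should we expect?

Sparse profiles would be most people's concern, but yours will far exceed the usual 800-Pfam requirement.

A seasonal series with one database does resemble a risky design, in which an untested analytical choice shapes every replicate. In brain imaging, the network layer best matching a region can replicate across listeners yet change with the comparison metric. Similarly, in seawater samples, changing the database that sorts transcripts into species can create or erase a trophic switch, probably because reference gaps look like unexpressed genes.

That requires a sorting step, however, and your flasks hold one organism. Every transcript enters the profile without consulting EukProt.

Expect phototrophic calls throughout, as suits a diatom living on light and minerals. Build each Pfam profile from the whole assembly, keep the model's selected features, fill missing ones with zeros, apply the scaler fitted to the training data, and classify as usual.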